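When a test is pitched for a strong performer, a weaker one can give no signal at all, and we mistake a difference of degree for a difference of kind.

Take a mutation that rescues worm embryos from a heat-sensitive defect. Rebuilt in a clean strain, it can seem useless at the screening temperature, possibly because the original strain carried helper variants. Make the test half a degree cooler, and the rescue can become obvious.

Or take CORVET, a yeast complex that ties membranes together. It looks inactive on vesicles formulated for its less fussy relative, HOPS. Keep the right background lipids and raise one signalling lipid to a tenth of the total, and it works. Both activities are real, and the customary conditions leave both short of a threshold.

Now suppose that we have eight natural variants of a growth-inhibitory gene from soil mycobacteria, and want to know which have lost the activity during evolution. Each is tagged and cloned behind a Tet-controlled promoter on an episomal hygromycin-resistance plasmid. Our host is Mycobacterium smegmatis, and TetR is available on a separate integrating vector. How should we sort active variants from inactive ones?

You might install TetR and add the dose of anhydrotetracycline that works for the original gene. But that gene is our HOPS, and a feebler variant is our rebuilt worm. If it needs more protein than induction delivers, we will record an evolutionary loss that never occurred.

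Here the remedy departs from those examples, because turning the obvious dial may fail. The inducer does not necessarily lift repression completely, and inhibitors can be missed even with more inducer or less TetR.

So, besides spotting on 0 to 50 ng/mL inducer, electroporate equal amounts of every plasmid into cells with no TetR. Include empty vector and the original gene, and check that each preparation transforms uninduced TetR cells normally. Expect inhibitors to yield at least a thousandfold fewer colonies than empty vector, and the others to fall by roughly tenfold at worst. Draw the line near a hundredfold, repeat, and count a variant as active if either test says so.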